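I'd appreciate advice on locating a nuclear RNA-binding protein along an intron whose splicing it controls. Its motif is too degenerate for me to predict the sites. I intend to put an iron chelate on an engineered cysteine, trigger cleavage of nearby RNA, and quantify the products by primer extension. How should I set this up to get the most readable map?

Try it in dilute nuclear extract alongside plain buffer. Extract is easily dismissed as too dirty, yet PTB gives discrete, specific cuts on FAS pre-mRNA in it. A passing observation suggests that they are clearer there too. Whether your protein benefits is something only your own comparison can show.

Make matched 33 µL mixtures containing 0.1 µM refolded RNA and 1.2 µM Fe(II)-BABE conjugate of a variant you know is active. Supplement half with 9% HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Run mock-conjugated, cysteine-free protein under both conditions.

After 30–45 minutes at 30°C and 5–10 minutes of chilling, add fresh ascorbic acid to 5 mM and peroxide to 0.025%. Stop after 10 minutes on ice and recover the RNA.

Scale your lanes by invariant bands, then express each band relative to the control from the same condition. Repeat the comparison, and confirm sites with binding mutants, particularly any that move. Continue in extract if it reliably lifts cuts further above background. For a tie, use buffer.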